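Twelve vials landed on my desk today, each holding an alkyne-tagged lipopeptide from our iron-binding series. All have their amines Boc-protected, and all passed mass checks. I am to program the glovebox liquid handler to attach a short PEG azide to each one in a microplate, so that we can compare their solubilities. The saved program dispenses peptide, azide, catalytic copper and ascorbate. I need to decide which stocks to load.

I need one more ingredient, 2,2′-bipyridine. Affinity for iron warns me that these peptides could also soak up copper. Masking the amines leaves their other binding groups in place, so the saved program could hand me a whole plate of starting material.

I'll make the catalyst stock from copper(I) iodide premixed 1:1 with bipyridine. Each well gets peptide at 8 mM in DMF, two equivalents of azide and, as my best guess, 0.2 equivalents of complex and 0.4 of sodium ascorbate. Two hours at room temperature should tell me whether I need to seal the plate and heat to 60°C. Nothing goes to purification until LC-MS shows the alkyne falling and the summed mass appearing.

This may not hold for our series, given the scant evidence and uneven outcomes across labs. I'll therefore reserve ligand-free wells for a simple alkyne plus azide, alone or with peptide. Peptide-dependent inhibition would support copper capture, whereas no reaction anywhere would send me to the stocks and the oxygen reading.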